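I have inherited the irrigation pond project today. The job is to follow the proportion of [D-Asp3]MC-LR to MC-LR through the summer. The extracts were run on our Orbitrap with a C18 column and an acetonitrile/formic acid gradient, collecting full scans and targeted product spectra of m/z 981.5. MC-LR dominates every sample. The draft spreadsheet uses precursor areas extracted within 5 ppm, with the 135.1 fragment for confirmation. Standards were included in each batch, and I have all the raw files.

My normal move would be to trust the narrow precursor window, but accurate mass cannot distinguish compounds with identical formulas. With so much MC-LR, I may also have dmAdda isomers, missing a methyl from the Adda backbone. They can coelute with my analyte and give 135.1 and 213.1 too, so my proportions could be too high.

I need fragments that place the missing methyl, and those should already be in the files. I'll extract the accurate-mass product near 539.3 for quantitation and 375.2 for qualification, with 599.4 as support. Then I'll overlay 553.3, 361.2 and 585.3. If those rise together under my peak, the variants are indicated, although only tentatively without standards for them.

[Dha7]MC-LR gives 539.3 as well, so I must check that my peak is resolved from where it should run, roughly alongside MC-LR. The weaker ions also need their own quantitation limits.

I can't assume how large the bias is. I'll calibrate 539.3, 375.2 and 135.1 separately and compare pond results. Agreement between the first two, with 135.1 higher, would suggest the spreadsheet includes extra isomers.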